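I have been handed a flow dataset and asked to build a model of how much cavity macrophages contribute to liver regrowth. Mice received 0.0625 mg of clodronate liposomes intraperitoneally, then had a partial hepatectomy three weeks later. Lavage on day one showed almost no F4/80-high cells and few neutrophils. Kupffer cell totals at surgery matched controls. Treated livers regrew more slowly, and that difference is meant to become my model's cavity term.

Counts like these arise when liposomes drain into blood, kill most Kupffer cells within a day, and monocytes refill the liver. Even this small, quiet dose does that, and it appears to deplete some omental macrophages too. I therefore cannot assign the difference to the cavity yet. I will regate F4/80-high, CD11b-intermediate liver cells, then compare TIM4-positive fractions, since a reduced fraction with normal totals indicates replacement. Whether replacement changes regrowth is unknown. Until returning purified cavity macrophages shows rescue, my term must represent depletion across several tissues.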